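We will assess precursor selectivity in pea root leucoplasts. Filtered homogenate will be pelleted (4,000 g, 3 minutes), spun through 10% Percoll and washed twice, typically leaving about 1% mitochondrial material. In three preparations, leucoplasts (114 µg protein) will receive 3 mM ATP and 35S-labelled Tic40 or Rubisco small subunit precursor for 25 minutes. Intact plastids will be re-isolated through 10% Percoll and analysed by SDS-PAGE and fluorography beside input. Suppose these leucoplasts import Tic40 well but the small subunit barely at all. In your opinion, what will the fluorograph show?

The first thing I would weigh is whether mitochondria could supply a misleading small subunit band, since plant mitochondria can take up this precursor in vitro. At 1% of 114 µg, you have roughly 1 µg of mitochondrial protein, against the tens to hundreds of micrograms used in a typical mitochondrial import assay. They would need roughly a hundred times the plastids' activity per microgram to give a comparable signal, and the final Percoll step should deplete them further. A trace is the most I would expect.

Exhaustion or saturation could also flatten the difference. Assuming roughly 100 µL, you supply 300 nmol of ATP. Even a generous rough hydrolysis rate of 50 nmol per minute per milligram would consume only about half in 25 minutes, leaving plenty for import. In vitro translated precursor is usually present in femtomole amounts, so saturation is unlikely. Tic40 import may level off, but that would not make a barely imported substrate look efficient.

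Without protease treatment, surface-bound precursor can accompany the plastids through Percoll. It remains full length, though, so the gel will distinguish it from processed protein.

I expect the fluorograph to show the selectivity clearly. The Tic40 lane should contain a strong mature band at roughly 40 kDa, below the input precursor, probably with an intermediate between them because Tic40 is cleaved twice. The small subunit lane should show little or no mature band at about 14 kDa, perhaps with some bound precursor at about 20 kDa.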